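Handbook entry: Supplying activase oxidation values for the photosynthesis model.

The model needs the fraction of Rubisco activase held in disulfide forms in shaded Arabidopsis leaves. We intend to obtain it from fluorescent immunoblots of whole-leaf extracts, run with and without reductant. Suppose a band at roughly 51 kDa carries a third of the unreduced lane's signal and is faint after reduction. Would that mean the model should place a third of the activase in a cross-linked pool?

It would not justify that pool. Omitting reductant strengthens signal at the Rubisco large subunit (RbcL) on these blots, probably through nonspecific antibody binding. Counting it as activase could give the model a complex that does not exist and distort every other fraction.

1. Prepare one extract without reductant and split it. Add 2-mercaptoethanol to 2.1 M in one portion and an equal volume of water to the other, so that reduction is the only difference.

2. Leave empty lanes between the portions, because reductant can diffuse into neighboring samples.

3. Overlay the antibody signal on a total-protein stain of the blot. This locates RbcL more reliably than size markers do. Provisionally exclude a coincident band, whether it is new in the unreduced lane or merely stronger.

4. If the pool matters to the model, probe a duplicate with an unrelated primary from the same host and the same secondary. A similar reductant-sensitive band supports background. An empty blot is inconclusive, since one antibody may cross-react where another does not.

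5. Run unreduced activase knockout extract with the same amount of RbcL as the wild type. This is the deciding control, because it removes the target and keeps the likely source of background. An undiminished band is off-target, a weakened band may be a mixture, and an absent band depends on activase.

6. If the band is absent, confirm independently that the wild-type band contains activase, since dependence on a protein does not prove its presence.

7. Measure the isoforms at about 43 and 46 kDa, which resolve from RbcL. The larger has a real disulfide form that runs slightly ahead of its reduced form. Its oxidized fraction is the faster band's signal divided by the sum of those two forms.

8. Give the modelers that fraction, labeled as applying to the larger isoform. Add a cross-linked pool only if the upper band passes steps 5 and 6.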